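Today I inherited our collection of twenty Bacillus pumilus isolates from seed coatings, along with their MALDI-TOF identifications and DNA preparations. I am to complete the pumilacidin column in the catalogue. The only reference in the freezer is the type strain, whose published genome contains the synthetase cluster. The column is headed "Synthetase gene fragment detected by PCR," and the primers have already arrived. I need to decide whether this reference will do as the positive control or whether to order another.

The pairing of this strain with pumilacidin makes me pause. The type strain can carry the cluster and still show no detectable lipopeptide. That matters when someone predicts mass peaks from its genome or uses it as a positive control for extraction. For such work I would want a confirmed producer, and I would examine cell surface extracts, where pumilacidins mostly stay.

But my column records a PCR result. The control only has to contain the target DNA, and this strain does. Whether it makes the compound has no bearing on amplification, so the usual control is right.

My plan is as follows.

1. I will check both primers against the type strain's genome, calculate the expected product length and make sure they do not also match another synthetase cluster.

2. I will prepare DNA from the type strain and dilute it and the isolate preparations to similar concentrations.

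3. I will set up all twenty isolates, the type strain and a no-template control from one master mix, using an annealing temperature suited to the primers.

4. I will amplify a 16S rRNA gene fragment from every preparation, so that poor or inhibited DNA cannot pass for a negative.

5. I will run the products beside a size ladder and accept the run if the type strain gives the expected band and the no-template lane is clean. Sequencing a representative band will confirm the target.

6. I will enter "detected" for isolates with the correct band and "not detected" for those that lack it but amplify with the 16S primers. Any preparation that fails both gets remade. A primer mismatch can also cause a negative, so the entry applies to this assay.

The heading already describes exactly what I am measuring. I have no reason to order another strain, and I can streak the reference this afternoon.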